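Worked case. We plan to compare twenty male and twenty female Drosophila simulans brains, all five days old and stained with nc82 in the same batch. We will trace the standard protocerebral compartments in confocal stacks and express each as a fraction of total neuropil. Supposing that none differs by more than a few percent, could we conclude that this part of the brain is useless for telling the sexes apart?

Batch variation would worry most readers, but these brains share one staining run. The weakness is that each number covers territory whose parts may behave differently, and steady parts mute a changing one. In an illusion where a rubber hand feels like an extra hand, using a wrong-sided one weakens ownership while touch is still felt on both. Averaging the two ratings can hide the change.

Likewise, a narrow enlarged band would barely shift the compartments that it crosses, so the conclusion could discard an excellent cue. This happens in D. melanogaster, where the male-enlarged arch, ring, lateral junction and pars intercerebralis are visible without registration and let informed observers sex brains almost perfectly.

For simulans this is only a suspicion. Compare slices from each sex at matching depths, starting with the arch above the central complex, the ring around the peduncle and their junction, which outperform the glomeruli in melanogaster. Then classify fresh brains of known sex blind. If the difference is shared, errors should be rare.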